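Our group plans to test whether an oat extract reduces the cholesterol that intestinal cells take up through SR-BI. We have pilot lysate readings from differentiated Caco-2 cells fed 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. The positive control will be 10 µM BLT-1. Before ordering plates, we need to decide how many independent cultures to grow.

Most people would put the pilot variance straight into a power calculation. However, expect BLT-1 to leave NBD near 100% of vehicle, although it cuts 21-methylpyrenyl-cholesterol uptake by over 60%. Replication cannot recover an effect the probe misses.

1. Switch to the pyrene probe or radiolabelled cholesterol, because their uptake depends on the carrier.
2. Compare 5 µM probe in lipid mixtures containing 2 and 5 mM taurocholate for three hours. Expect micelles to raise pyrene uptake over tenfold. A weak rise suggests carrier bypass.
3. Wash with 2 mM taurocholate and lyse in 0.5% SDS. Read excitation/emission at 330/400 nm for pyrene and 470/530 nm for NBD, using lysate standards to match the background.
4. Pilot BLT-1 with both probes, because evidence is limited and labs disagree.
5. Before calling NBD a passive control, test carriers, ezetimibe and SR-BI or NPC1L1 knockdown. High-dose ezetimibe can lower its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages.
6. Estimate cultures per group as 16 × (SD/smallest worthwhile difference)², using the responsive tracer's data.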